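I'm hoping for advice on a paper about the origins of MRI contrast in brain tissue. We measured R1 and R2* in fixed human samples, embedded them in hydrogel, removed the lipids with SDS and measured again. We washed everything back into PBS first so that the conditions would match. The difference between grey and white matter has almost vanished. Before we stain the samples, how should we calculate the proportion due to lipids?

The PBS wash matched your buffer but probably left the samples enlarged. Clearing can as much as triple their volume, thinning out the remaining sources of contrast and making lipids seem more important than they are.

Postpone staining and move the samples into 47.5% 2,2′-thiodiethanol (TDE), which should shrink them to about their former size. Once volumes and rates are steady, scan them with a vial of that medium. Measure grey and white matter volumes in all three states to verify the return to baseline.

Define C as the white matter rate minus the grey matter rate. Your paper should give 1 − C(cleared)/C(baseline) in both PBS and TDE, separately for R1 and R2*. Some contrast may come back, plausibly from protein and water differences, although the evidence is sparse and your own scans must establish how much.

Avoid labelling either number a pure lipid fraction. Examine the vial and echo decays for TDE's own signal and relaxation effects, and test adjacent tissue for lost iron and uncleared lipid.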